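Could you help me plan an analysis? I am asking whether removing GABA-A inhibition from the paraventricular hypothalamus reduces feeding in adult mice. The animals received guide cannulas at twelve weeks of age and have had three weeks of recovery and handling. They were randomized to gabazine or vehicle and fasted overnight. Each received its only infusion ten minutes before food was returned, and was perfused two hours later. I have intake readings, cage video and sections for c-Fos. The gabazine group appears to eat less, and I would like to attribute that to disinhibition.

That interpretation suits your design, and the usual analysis will do.

Removing inhibition becomes hard to interpret when it lasts for weeks. After adult deletion of the GABA-A γ2 subunit, for example, paraventricular neurons can appear simply overactive at four weeks and then die by weeks eight to twelve. Late physiology may then reflect a lesion. Your mice had one infusion and were perfused about two hours later. Inhibition was intact throughout the recovery period, so there was no prolonged disinhibition to cause that slow loss. You need no longitudinal survival cohorts or gene replacement.

Proceed as follows.

1. Locate each cannula tip in the sections, blind to treatment and intake. Apply the same anatomical inclusion rule to both groups, and report exclusions.

2. Use cumulative intake over the two hours, corrected for spillage, as the main outcome. Treat each mouse as one observation.

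3. Compare groups with Welch's t-test if the distributions are reasonably well behaved. Report the mean difference and its 95% confidence interval, and plot every animal. For the time course, use a repeated-measures model with treatment, time and their interaction.

4. Score the video blind for locomotion, grooming and abnormal movements. A mouse can eat less because another behavior occupies it, and this affects how specifically you can speak of appetite.

5. Count c-Fos-positive cells at matched levels of the nucleus, averaging sections within each mouse. Compare against the vehicle group, since refeeding itself activates these neurons. Inspect neighboring regions for signs that the drug acted more widely.

If placements are good, c-Fos rises and intake falls without disruptive behavior, conclude that acute GABA-A blockade in this region suppresses feeding after a fast. That direction agrees with the known effect of acutely activating these neurons. State the conclusion for the two-hour period you measured.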